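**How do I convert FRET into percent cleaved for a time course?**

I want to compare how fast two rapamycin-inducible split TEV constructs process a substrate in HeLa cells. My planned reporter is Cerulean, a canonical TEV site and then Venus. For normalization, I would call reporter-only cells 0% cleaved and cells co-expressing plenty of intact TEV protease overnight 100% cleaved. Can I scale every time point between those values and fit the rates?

**Best answer:** Your 100% reference would still contain uncut reporter. In HeLa cells, that design keeps more than half its FRET overnight, even with abundant protease, so your scale would overstate cleavage. Methionine just after the cut, at P1′, nearly abolishes cleavage. Keep the glycine and put FLAG directly after it, which gives nearly complete cutting with much less protease plasmid. Use that reporter throughout, and make your endpoint with 100 ng each of reporter and intact protease plasmid overnight in a 12-well plate. Then fit percent cleaved = 100 × (E_uncut − E_sample) / (E_uncut − E_endpoint), where E is FRET efficiency.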